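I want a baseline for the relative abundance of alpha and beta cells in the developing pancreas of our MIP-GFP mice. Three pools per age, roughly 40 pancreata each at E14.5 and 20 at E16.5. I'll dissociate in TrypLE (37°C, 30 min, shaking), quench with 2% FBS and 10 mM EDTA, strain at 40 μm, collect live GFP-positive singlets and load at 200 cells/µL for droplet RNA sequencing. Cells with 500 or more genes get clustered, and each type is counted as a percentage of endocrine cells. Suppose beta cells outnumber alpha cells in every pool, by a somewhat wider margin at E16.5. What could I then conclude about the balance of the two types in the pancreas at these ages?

I need each cell type to have a similar chance of reaching the final count, so I'll compare the losses along the way. Digestion, straining, droplet capture and the 500-gene threshold could favour one type. But embryonic alpha and beta cells are both roughly 10 μm across and should usually clear that threshold. My rough guess is a bias of tens of percent, perhaps twofold at worst, which would matter if the true balance were close.

The GFP sort is on another scale. MIP-GFP is driven by the mouse insulin promoter, so the gate selects beta cells and discards most alpha cells. Suppose, for illustration, that it keeps 80% of beta cells and 5% of alpha cells. A pancreas with 1,000 of each would yield 800 beta and 50 alpha cells, or 16 to 1. Even with three times as many alpha as beta cells, I'd still recover about five beta cells per alpha cell. The alpha-like cells that get through would also be unrepresentative, including cells with some insulin promoter activity, lingering GFP or sorting carry-over. Expressing counts as a percentage of endocrine cells can't restore those discarded, and all the pools share the bias.

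Could the wider margin at E16.5 still mean something? Beta cells do expand over this period, but brighter GFP, cleaner gating or fewer cells expressing both hormones would widen it too, so I can't separate those explanations.

I could therefore conclude only that beta cells dominate the GFP-positive fraction, as they would almost regardless of the tissue's composition. The result establishes neither the pancreatic alpha-to-beta ratio nor its change with age. For that baseline, I'd count insulin- and glucagon-stained cells in sections sampled throughout the pancreas, or sequence live singlets without the GFP gate, using EpCAM enrichment if endocrine cells are too scarce.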